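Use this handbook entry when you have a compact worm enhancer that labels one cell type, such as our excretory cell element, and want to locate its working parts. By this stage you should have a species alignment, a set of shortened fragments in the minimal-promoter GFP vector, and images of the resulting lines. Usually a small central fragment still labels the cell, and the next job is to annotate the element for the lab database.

1. Test the flanks by substitution at constant length as well as by deletion. Alter the left, the right and both in each way, giving six constructs. This matters most because the two operations create different spacing and junctions. A core that glows alone may be completely silent between replaced flanks, so trimming cannot establish that they are dispensable.

2. Build all six from the shortest fragment that retains specificity, and use it as the reference throughout. Include sequence outside the conserved block, since strict alignments can overlook functional edges.

3. Record the target and other cell groups separately for every fragment. If the signal weakens or spreads, test the reverse orientation too, and do not treat the fragment as equivalent to the reference. It may label the target through broad activity that is regulated differently in the whole element.

4. Divide the core and mutate it in blocks. Activating and repressing sequences can lie side by side, so removing one part may increase expression.

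5. Rebuild informative core mutations in the reference. Their effects may change once the native flanks are present.

6. Follow up any conflict between deletion and substitution with a second replacement sequence and intermediate native truncations. Activity need not decline steadily with length. Do not assume that you introduced a repressor site, especially when separate, nonoverlapping replacements each abolish the signal.

7. Verify every silent construct in several independent lines carrying a transformation marker, with the reference scored alongside. This helps distinguish inactivity from failed transformation or one unusual line.

8. Enter each claim of necessity or sufficiency together with its construct, because the endogenous locus may behave differently. These precautions rest on limited evidence, and the mechanism is unresolved. The risk is probably lower if your core matches the reference in both strength and specificity, but step 1 is how you find out.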